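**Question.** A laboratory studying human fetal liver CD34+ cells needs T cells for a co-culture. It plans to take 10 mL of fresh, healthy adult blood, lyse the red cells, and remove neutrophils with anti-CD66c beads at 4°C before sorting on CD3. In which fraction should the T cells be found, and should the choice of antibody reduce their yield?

**Model answer.** One marker decides what is thrown away. That becomes risky when it is carried into a tissue or stage where its specificity was never established, because unexamined populations may share it. In the newborn gerbil cochlea, for instance, a supposedly neuron-specific promoter can also label hair cells, possibly because the vector dose is high. Likewise, CD66c is broadly expressed on second-trimester fetal liver CD34+ cells, so depleting with it there risks discarding stem cells.

These beads, however, meet only adult blood, where the distribution is well established: neutrophils carry CD66c and T cells essentially lack it. Expect the T cells in the unbound fraction, with ordinary handling losses. Run the depletion and sort as planned.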